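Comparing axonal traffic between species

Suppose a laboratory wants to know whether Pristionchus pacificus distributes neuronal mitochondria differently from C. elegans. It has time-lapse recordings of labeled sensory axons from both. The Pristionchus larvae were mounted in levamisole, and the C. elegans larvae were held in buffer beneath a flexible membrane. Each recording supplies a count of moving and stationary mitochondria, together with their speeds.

Most people would first compare the species means, but that confounds species with drug exposure. In C. elegans touch neurons, 3 mM levamisole approximately doubles the proportion moving, with or without the membrane, yet slows anterograde travel. A paralytic can therefore push two measures in opposite directions. Whether Pristionchus responds similarly is uncertain. Test it with membrane alone, drug alone, and both, analyzing proportion and speed separately. A shift that appears when drug is added at unchanged membrane pressure implicates the drug. Then compare the species under identical, preferably drug-free, restraint.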